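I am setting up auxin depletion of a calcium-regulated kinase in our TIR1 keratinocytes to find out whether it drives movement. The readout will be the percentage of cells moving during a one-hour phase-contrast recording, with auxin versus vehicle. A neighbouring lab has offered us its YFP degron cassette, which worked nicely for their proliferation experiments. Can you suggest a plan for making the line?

Build a leaner cassette containing a linker, minimal degron and HA. YFP can compromise a kinase enough that movement drops before you add auxin, so successful depletion shows no further effect. Proliferation may tolerate a fusion that movement cannot, and your neighbours' success does not validate yours. Without YFP, sort on transiently expressed fluorescent Cas9, genotype single clones and follow degradation on an HA blot. The case against larger tags rests on little evidence, and small ones can hurt too, so record the untagged parent under both treatments and confirm that your vehicle baseline matches it.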